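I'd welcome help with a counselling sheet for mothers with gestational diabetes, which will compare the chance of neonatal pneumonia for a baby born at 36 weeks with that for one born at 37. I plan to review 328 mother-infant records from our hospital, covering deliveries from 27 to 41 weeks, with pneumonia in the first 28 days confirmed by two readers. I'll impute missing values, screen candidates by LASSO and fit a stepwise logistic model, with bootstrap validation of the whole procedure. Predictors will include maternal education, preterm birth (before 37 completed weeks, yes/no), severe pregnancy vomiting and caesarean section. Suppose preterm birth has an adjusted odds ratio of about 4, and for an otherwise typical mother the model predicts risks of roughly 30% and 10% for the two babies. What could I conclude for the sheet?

The split at 37 weeks is unlikely to have invented the association, since prematurity plausibly raises pneumonia risk. It does matter for your particular comparison, though. Your model gives a baby born at 27 weeks the same risk as one born at 36, and treats 37 and 41 weeks alike too. The 30% therefore pools very premature babies with nearly term ones and probably overstates risk at 36 weeks, while the 10% may understate it at 37. Risk changes gradually, but the model forces the whole difference into that one week. Bootstrap validation won't correct this.

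Refit with gestational age as a continuous variable, using a simple spline, and estimate the risks at 36 and 37 weeks with confidence intervals. Expect a much smaller gap, which 328 records may measure only imprecisely.

For the sheet, you could say that preterm babies as a group had more pneumonia at your hospital. You cannot quote 30% versus 10%, or fourfold odds, for 36 versus 37 weeks.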